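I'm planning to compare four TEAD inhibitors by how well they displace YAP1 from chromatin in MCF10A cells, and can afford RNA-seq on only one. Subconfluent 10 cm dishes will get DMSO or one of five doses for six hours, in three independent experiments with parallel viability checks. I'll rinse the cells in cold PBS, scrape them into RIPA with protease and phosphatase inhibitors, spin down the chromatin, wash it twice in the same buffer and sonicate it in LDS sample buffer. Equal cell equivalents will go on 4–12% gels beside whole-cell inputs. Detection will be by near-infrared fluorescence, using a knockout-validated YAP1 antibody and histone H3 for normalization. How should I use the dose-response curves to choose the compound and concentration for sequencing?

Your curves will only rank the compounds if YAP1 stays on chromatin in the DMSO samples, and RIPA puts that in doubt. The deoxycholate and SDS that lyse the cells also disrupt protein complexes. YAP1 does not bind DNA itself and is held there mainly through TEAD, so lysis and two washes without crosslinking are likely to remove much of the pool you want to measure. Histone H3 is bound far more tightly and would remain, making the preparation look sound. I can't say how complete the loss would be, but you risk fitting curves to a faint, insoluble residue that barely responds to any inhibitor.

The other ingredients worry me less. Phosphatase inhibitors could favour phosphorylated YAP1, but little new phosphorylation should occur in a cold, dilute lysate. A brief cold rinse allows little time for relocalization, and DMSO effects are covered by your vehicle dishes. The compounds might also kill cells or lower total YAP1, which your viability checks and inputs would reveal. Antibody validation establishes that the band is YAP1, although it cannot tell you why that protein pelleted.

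What would tell you how much YAP1 was bound before the cells were opened? A milder buffer cannot, because a reversible complex may still dissociate on dilution, and a surviving band says nothing about what left. The complexes need to be fixed while the cells are intact.

Rinse off the medium, add the cell-permeable, cleavable crosslinker DSP at 1 mM in PBS for 30 minutes at room temperature, and quench with Tris. Lyse and wash without reducing agents, then sonicate and heat the pellet in LDS buffer with DTT. Washout need not be the same in every laboratory, so first compare DMSO and top-dose dishes with and without DSP. Blot those pellets for actin too, to check that you have not simply trapped soluble protein.

Then run the crosslinked series and fit YAP1 over H3 relative to each experiment's DMSO. Choose the compound with the deepest reproducible displacement while viability and total YAP1 hold, and sequence at the lowest dose on its plateau.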